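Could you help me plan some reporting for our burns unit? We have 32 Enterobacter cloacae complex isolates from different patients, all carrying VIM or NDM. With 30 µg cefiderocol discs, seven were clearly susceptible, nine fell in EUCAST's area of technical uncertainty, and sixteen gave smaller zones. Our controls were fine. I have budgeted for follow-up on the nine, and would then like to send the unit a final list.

Budget for 25 isolates, because the sixteen with smaller zones need confirmation too. In Enterobacterales with metallo-β-lactamases, cefiderocol discs can indicate resistance falsely even below the uncertain range. Likely reasons include minimum inhibitory concentrations (MICs) close to the breakpoint, disc brand and agar composition, since the drug's uptake depends on iron availability. Following up only nine could deny patients a usable drug.

1. Accept the seven susceptible results, and mark all the others as pending.
2. Set up broth microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. A validated commercial equivalent will do, once you have checked EUCAST's product warnings.
3. Inoculate at 5 × 10⁵ CFU/mL, and incubate in air at 35 ± 1°C for 18 ± 2 hours.
4. Take the MIC as the first well showing a button under 1 mm or only faint haze, unless your kit specifies otherwise.
5. Report ≤2 mg/L as susceptible and anything higher as resistant, subject to your current breakpoint table. Expect some resistance to be real.
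6. For the unit's summary, add the MIC-susceptible isolates to the seven, divide by 32, and state the method.

The evidence is limited and comes mainly from NDM-producing Klebsiella, so check how your own discs behave. Run MICs on the seven as well, and tabulate the categories above, within and below the uncertain range. Matching categories divided by all isolates should reach 90%, and you should say how you counted uncertain zones. Falsely resistant results divided by MIC-susceptible isolates should not exceed 3%. Also calculate falsely susceptible results divided by MIC-resistant isolates, although your numbers will make this imprecise. Send a few disagreements to a reference laboratory, because commercial panels also make errors.

Since most of your discs need confirming, I would test future isolates by microdilution from the start.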